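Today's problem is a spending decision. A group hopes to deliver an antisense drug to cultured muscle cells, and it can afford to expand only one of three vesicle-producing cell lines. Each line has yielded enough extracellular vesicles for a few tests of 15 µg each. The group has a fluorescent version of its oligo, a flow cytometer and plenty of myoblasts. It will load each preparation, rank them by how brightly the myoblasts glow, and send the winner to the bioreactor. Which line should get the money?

That ranking is meaningful only if the vesicles reach the cells. Most of you would load them and then ultracentrifuge away the unbound oligo. At this scale, a single spin can cost you almost all the vesicle-associated fluorescence, probably because the vesicles are poorly recovered. You could end up funding whichever preparation pellets best, or rejecting all three. So we keep the unbound oligo and measure what it contributes.

First, mix 15 µg of each preparation with 1 nmol of oligo in 20 µL of Opti-MEM.

Second, freeze in liquid nitrogen, hold for 10 minutes at −80 °C, thaw at 25 °C, and shake for 10 minutes at 700 rpm. Do this three times altogether.

Third, transfer everything, unwashed, onto about 100,000 myoblasts, making 250 µL with medium containing vesicle-depleted serum.

Fourth, set up wells with oligo and buffer alone. How much oligo? They get the whole nanomole, because most of it probably remains free in the vesicle wells too. One nanomole divided by 250 µL is 4 µM. Add untreated wells and a lipofection positive control.

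Fifth, wait four hours, wash the cells, and run the cytometer. Each line's score is its fluorescence minus the oligo-only fluorescence. Record the percentage of positive cells as well.

Now you can rank them. Expect modest scores, and titrate the vesicle dose if they are too close to separate. The winner still needs a functional test, since brighter cells prove neither encapsulation nor arrival in the cytosol.

The warning about spinning rests on one laboratory's experience. To test it, bind parallel preparations to 4 µm aldehyde/sulfate latex beads before and after a spin, confirming that oligo alone leaves the beads dark. If the group later needs the loaded dose, or its oligo enters myoblasts readily unaided, it must purify from a larger batch and verify recovery.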